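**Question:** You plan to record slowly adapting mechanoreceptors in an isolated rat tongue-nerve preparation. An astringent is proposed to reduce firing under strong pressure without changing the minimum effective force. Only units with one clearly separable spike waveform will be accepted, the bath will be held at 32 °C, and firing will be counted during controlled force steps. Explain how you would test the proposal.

**Model answer:** Contamination by neighboring units is unlikely, because only clearly separable spikes are accepted.

The difficulty is that the proposal combines a positive claim with a negative one. A negative finding is only as good as the resolution behind it. Testing at widely separated levels locates a value somewhere within a gap, and movement inside that gap goes unseen.

If von Frey filaments supplied the levels, each gap would span about 1.5- to 2.5-fold. The astringent could raise thresholds substantially and leave the medians equal, while the steps revealed lost spikes. That pattern would appear to confirm the proposal even if it were false.

I would therefore measure the force at the first spike during an uninterrupted, feedback-controlled ramp. I would pilot 0 to 100 mN over 10 seconds, adapt this to the tongue, and use one rate and tip throughout. Units that never fire would count as above the maximum. Because support for ramps is indirect and comes from skin, I would also test the same units with filaments to see whether the methods disagree. The proposal is supported only if step firing falls and the confidence interval for the ramp threshold difference excludes a meaningful change, specified beforehand.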